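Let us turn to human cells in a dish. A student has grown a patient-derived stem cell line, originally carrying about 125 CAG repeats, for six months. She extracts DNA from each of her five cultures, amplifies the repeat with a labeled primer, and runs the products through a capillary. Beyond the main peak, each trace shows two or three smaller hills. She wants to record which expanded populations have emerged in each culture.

Ask her whether the same DNA would draw the same hills tomorrow. She added thousands of genomes, but perhaps only a small share of the long templates got started, and then luck shapes the trace. That explanation is unsettled, and the little direct evidence we have is from mice. She can test her own assay by amplifying a few samples about eight times each. Reinjecting a product tests only the instrument.

Then every culture needs its own independent PCRs, three to five to begin with. To see whether she needs more, she divides the pilot standard deviation by the standard error she wants and squares the answer.

Her earliest frozen cells supply the starting length and stutter width. She normalizes each trace by area, fits Gaussians until about 98% is accounted for, and pairs up hills that lie much closer across reactions than neighbors do within one.

For every hill, she reports how often it appeared, with the mean and standard deviation of its position, height and area. Unreliable hills get flagged. If few hold up, she reports the averaged curve and the fraction expanded.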